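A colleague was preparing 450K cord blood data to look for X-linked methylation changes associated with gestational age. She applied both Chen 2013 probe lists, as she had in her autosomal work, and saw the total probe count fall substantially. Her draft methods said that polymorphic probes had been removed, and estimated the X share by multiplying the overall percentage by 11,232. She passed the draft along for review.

Sex chromosome coverage varies between polymorphic-probe lists, so that multiplication cannot give the X loss. Chen's polymorphic list includes no X or Y probes, even though the cross-reactive one does. Her X data are therefore still unfiltered for variants. She should look up each list's probes in the manifest, count them by chromosome, and refilter X with a recent annotation that has entries there. Around 150–180 should go at a minor allele frequency above 1%. The revised methods should give the reference version, the threshold and the observed count.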